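A plant pathologist would naturally assume that a fungal gene is unimportant if deleting it leaves infection intact. Yet grey mould mutants that cope poorly with oxidants infect detached tomato leaves almost normally, while struggling on attached leaves of other plants. Possibly the cut tomato leaf mounts a weaker oxidative attack, although this is untested.

A microbiologist might similarly dismiss quinate, which produces no glow in soil bacteria engineered to report the metabolite muconate. Supplied alongside benzoate, from which muconate is made, it strengthens the glow, possibly through crosstalk between pathways.

In both cases, a contribution is visible only when something else is present to call on it.

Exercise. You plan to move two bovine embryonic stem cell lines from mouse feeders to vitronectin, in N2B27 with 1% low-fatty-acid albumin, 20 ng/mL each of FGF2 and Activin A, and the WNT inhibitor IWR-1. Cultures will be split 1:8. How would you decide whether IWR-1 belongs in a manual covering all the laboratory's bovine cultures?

Solution. A rule for every culture is being sought in the simplest one, where a protective ingredient may have nothing to oppose. IWR-1 corresponds to the fungal gene, and vitronectin to the undemanding leaf. WNT, probably supplied by feeders, is the second input, like benzoate, although here one input blocks the other. Withdrawal on vitronectin alone could therefore remove an ingredient that feeder cultures need.

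These cells require IWR-1 on feeders, but can retain OCT4 and SOX2 without it on vitronectin unless WNT is activated. Reports are mixed, so check both adapted lines. Compare growth and staining after four to five passages in these arms:

- With 2.5 µM IWR-1, the markers should persist.
- With neither inhibitor nor activator, they may also persist.
- With the WNT activator CHIR99021 at 3 µM, they should disappear.
- With both compounds, they should be preserved.

Include withdrawal on feeders as a positive control, and write a separate recommendation for each culture system.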